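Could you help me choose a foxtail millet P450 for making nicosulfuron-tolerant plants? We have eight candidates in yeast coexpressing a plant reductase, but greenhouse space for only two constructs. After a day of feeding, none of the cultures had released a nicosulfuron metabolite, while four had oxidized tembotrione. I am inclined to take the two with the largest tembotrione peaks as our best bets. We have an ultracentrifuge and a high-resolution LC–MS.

Retest all eight on nicosulfuron in microsomes before choosing. Intact yeast can give no product from this herbicide even when the enzyme is active. Poor uptake is the likely reason, though it is unproven. Tembotrione peaks cannot validate those blanks or rank nicosulfuron activity.

1. Induce dense cultures of the candidates, an empty-vector strain, and a strain expressing maize CYP81A9, your positive control on nicosulfuron.
2. Lyse the cells with beads in the cold, clear at 10,000 × g, and collect membranes at 100,000 × g.
3. Combine 250 µg of microsomal protein with 200 µM nicosulfuron in 100 µL of 50 mM Tris-HCl, pH 7.5. Keep the substrate high, since binding can be weak.
4. Start with 1 mM NADPH, leaving it out of matched tubes. Incubate at 28 °C for 20 minutes, extending to 120 to find faint activity.
5. Quench with an equal volume of acetonitrile:hydrochloric acid (99:1), spin, and inject 5 µL promptly, because acid hydrolyzes sulfonylureas.
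6. In positive mode, follow the parent at m/z 411 and the product at 427. Require NADPH-dependent product above the empty vector, verified by accurate mass and fragmentation. If CYP81A9 fails, fix the assay before rejecting anything.
7. Vary time and protein with CYP81A9 to find the linear range, and measure rates within it.
8. Digest the microsomes with trypsin and measure a unique peptide from each P450 against an isotope-labeled standard. Multiply the light-to-heavy ratio by the amount of standard to get the P450 amount. Expression can differ a hundredfold, and active preparations may lack a carbon monoxide peak at 450 nm.
9. Calculate turnover as product ÷ (time × P450 amount). This includes inactive protein, so it may understate the true rate.

Take the best two confirmed enzymes into plants, where tolerance still needs testing.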